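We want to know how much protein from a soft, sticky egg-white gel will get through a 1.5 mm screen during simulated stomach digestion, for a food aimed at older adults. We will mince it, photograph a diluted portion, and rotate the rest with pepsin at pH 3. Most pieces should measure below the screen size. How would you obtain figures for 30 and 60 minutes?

Your photographs capture diluted pieces before digestion, which may behave differently in the tube. Tumbled pH 3 whey mince looks mostly fine enough too, yet leaves about a fifth of its nitrogen on that screen at those times, possibly through clumping. Whether egg white does so needs checking.

Sieve duplicate digests at both times, using the same small rinse. Calculate passage as 100 × (filtrate nitrogen − enzyme-and-fluid blank nitrogen) ÷ fresh mince nitrogen. Compare this with the photographs, and if they conflict, report the sieve figures with your digestion method.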